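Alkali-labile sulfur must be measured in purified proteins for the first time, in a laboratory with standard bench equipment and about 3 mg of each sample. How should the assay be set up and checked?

Release the sulfur with hot alkali, trap it with zinc and measure it as methylene blue. No reductant is needed, so omit ascorbate, which can lower the yield in hot alkali. About 100 µg of protein per tube should give a few to tens of nanomoles from disulfide-rich proteins, leaving plenty for repeats. Practice on lysozyme first, using these starting conditions.

- Desalt samples containing DTT or mercaptoethanol, then measure their protein concentration.
- To 50 µL of sample, add 100 µL of 0.4 M trisodium phosphate (generally more repeatable than sodium hydroxide), 50 µL of 0.5 M SDS to keep protein dissolved, and 15 µL of 10% zinc acetate.
- Heat at 95 °C in screw-cap tubes. Compare 30, 60, 120 and 240 minutes, then fix a time near the plateau.
- Cool, add 1 mL of water, spin and wash three times, taking care over the pellet.
- Resuspend in 200 µL of water. Add 25 µL of 20 mM dimethyl-p-phenylenediamine in 7.2 M hydrochloric acid, then 25 µL of 30 mM ferric chloride in 1.2 M acid, and cap immediately.
- After 20 minutes in the dark, spin and read 200 µL at 670 nm.

Carry blanks and 1 to 15 nmol of standardized sulfide through every step, using less protein if readings exceed the curve. Look for triplicates within 10%, spike recovery of 80 to 120% and signal proportional to protein. Poor recovery usually calls for another wash.

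Report moles of sulfide per mole of protein with the digestion conditions, since cysteine and cystine release only part of their sulfur.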